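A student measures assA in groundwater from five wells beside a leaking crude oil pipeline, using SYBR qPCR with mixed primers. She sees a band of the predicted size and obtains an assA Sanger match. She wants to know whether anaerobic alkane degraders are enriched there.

**1. What is the usual reading, and why is it unsafe?**

The counts are called conservative because primers miss variants. However, SYBR also counts unrelated products, potentially inflating them.

**2. Why might her checks miss this?**

Similarly sized products share a band, and Sanger sequencing hides individually rare sequences, even when they are collectively numerous.

**3. What should she do?**

She should assay uncontaminated local wells and deep-sequence high, low and background products. Multiplying each count by its fraction of target reads gives a rough test of whether the excess over background survives.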